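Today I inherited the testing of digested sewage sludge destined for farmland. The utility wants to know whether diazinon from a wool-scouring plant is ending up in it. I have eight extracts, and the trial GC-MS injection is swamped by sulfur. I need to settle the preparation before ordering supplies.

I nearly ruled out copper, but its reputation for destroying diazinon comes from fine powder. Coarse granules should cost me only a tenth to a fifth in solvent, and tetrabutylammonium sulfite means more work without being kinder overall.

I will order pure 10–40 mesh granules, activate them with concentrated HCl, and give three rinses apiece of ultrapure water, methanol, then dichloromethane. I will add half-teaspoons until they stop tarnishing, refrigerate overnight, and replenish if tarnishing resumes. Performance in sludge is unproven, so I will check triplicate spiked extracts, subtracting native diazinon, and confirm that the sulfur disappears.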